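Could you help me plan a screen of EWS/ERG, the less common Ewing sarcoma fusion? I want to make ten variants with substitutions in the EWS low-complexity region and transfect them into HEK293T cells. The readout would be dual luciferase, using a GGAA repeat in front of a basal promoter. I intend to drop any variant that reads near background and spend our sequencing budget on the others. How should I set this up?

Add a native promoter reporter before you drop anything. In EWS/FLI, the DAF mutant is nearly dead on an isolated repeat but matches wild type at the NR0B1 promoter in HEK293-EBNA cells, while being only partly active in A673 sarcoma cells. Your fusion and cells may behave differently, but that is good reason to check that your screen is not discarding partly active variants.

1. Clone about 1.6 kb of a native target promoter, including its microsatellite and transcription start site, into a promoterless firefly vector. Use that same repeat in your basal promoter construct.

2. Make repeat-free versions of both. Credit the microsatellite only where deletion reduces induction.

3. Test every variant on both reporters beside wild type, empty vector and an EWS-domain deletion, at comparable protein levels.

4. Calculate fold induction, F, as firefly/Renilla divided by that ratio for empty vector. A reasonable score is (F_variant − 1)/(F_wild-type − 1), with the inactive range set by replicate variation in the domain deletion. Keep the two reporters' scores separate.

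5. Before claiming wild-type strength, titrate variant and wild type at matched protein levels. Agreement only at high doses suggests that saturation is hiding a weaker activator.

6. Measure endogenous function separately, since even a full native signal does not establish it. A workable EWS/FLI schedule is shRNA on day 1, the variant on day 5 and harvest for RNA sequencing on day 16. In bench experience this is reliable only in A673, so check that any EWS/ERG line tolerates depletion. Compare many targets against wild-type rescue, which for EWS/FLI restores only about three quarters of them. Assess transformation in soft agar.

Build both reporters now, and keep every variant that is active on either one as a candidate for sequencing.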